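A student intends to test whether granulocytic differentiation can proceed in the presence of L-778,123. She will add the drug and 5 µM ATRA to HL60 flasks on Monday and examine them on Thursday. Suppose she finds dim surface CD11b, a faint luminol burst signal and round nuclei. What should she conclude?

Do these findings establish a block?

No. Continuous L-778,123 produces all three in ATRA-induced HL60 cells despite strong induction of granulocytic mRNAs.

What should she add?

She needs Thursday RT-qPCR for ITGAM, ITGB2 and JAML, with untreated, drug-only and ATRA plus vehicle controls. She should also wash both compounds from a parallel flask at 24 hours and compare it on Thursday with a matching ATRA-only pulse.

How should she read that flask?

Markers and burst develop while nuclei stay unlobulated, so she should score shape separately from differentiation.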